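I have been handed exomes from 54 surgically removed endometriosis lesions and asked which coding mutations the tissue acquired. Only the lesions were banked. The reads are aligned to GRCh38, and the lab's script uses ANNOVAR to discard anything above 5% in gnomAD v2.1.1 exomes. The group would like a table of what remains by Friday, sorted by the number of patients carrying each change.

With no normal tissue, the database alone decides what I call inherited. A 5% threshold feels safe because common frequencies are estimated precisely, but that only holds for alleles with an entry. An older release can entirely lack an allele that most people carry, and that allele would head my table.

I will normalize the calls and reannotate them with current, ancestry-matched frequencies, leaving blanks as unknown. A variant goes if it exceeds 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a panel from our population.

The newer exome release will probably matter most, perhaps removing a quarter more variants. That expectation rests on limited tumor data, so I will run these same calls through both releases and calculate 100 × (new removed − old removed) / old removed.

Before sending the table, I will inspect quality flags on the extra removals and mark survivors as possibly inherited if most carriers have allele fractions of 40–60%. Proving that any change was acquired will take normal tissue.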